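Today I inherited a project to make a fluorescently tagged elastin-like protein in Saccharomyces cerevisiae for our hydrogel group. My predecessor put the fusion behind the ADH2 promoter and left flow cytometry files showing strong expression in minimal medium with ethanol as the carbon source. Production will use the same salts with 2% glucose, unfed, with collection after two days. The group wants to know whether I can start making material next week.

The carbon source changes between those files and production. My cells will reach ethanol only by exhausting glucose, and after that transition in minimal medium, ADH2 may deliver just a few percent of its ethanol-grown output. For a two-day collection I should build an SSA1 version first, since HXT7 peaks about a day too early. SSA1's case rests on limited reporter data, however. Before promising material, I will follow both beside ADH2 through a real glucose batch, sampling every four hours around depletion, and compare early leakage and final protein yield.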